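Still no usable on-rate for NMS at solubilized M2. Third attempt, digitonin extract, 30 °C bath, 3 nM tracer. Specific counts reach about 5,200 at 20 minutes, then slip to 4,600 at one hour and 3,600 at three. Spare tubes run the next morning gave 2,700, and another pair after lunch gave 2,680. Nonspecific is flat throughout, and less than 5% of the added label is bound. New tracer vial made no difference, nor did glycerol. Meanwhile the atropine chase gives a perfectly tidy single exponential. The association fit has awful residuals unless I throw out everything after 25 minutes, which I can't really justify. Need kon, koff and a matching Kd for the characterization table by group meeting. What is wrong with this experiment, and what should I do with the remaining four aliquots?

Your experiment is probably fine. NMS binding to digitonin-solubilized M2 can overshoot and take hours to settle, apparently because sites shift to lower affinity, so 2,700 is your equilibrium value. Simple one-step binding cannot overshoot, so no single kon describes this curve, and continuing receptor or tracer decay would not stop at 2,700. The mechanism is unsettled, and the main alternative is that a labile fraction dies, leaving a stable remainder. A tidy chase fits either explanation, since it only reports on sites occupied when you add atropine. Five dissociation half-lives therefore won't guarantee equilibrium.

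I would use the aliquots this way:

- Use the first for a saturation at about 15 hours at 30 °C, spanning about 0.3 to 100 nM. This gives the Kd for your table, probably near 10 nM.
- Use the second for time courses at about 3, 10 and 30 nM, sampling densely in the first hour, then at 3, 6, 9, 15 and 21 hours. The plateaus should fall on the saturation curve.
- Incubate the third with 3 nM tracer, raising some tubes to about 300 nM at 20 minutes and others the next morning. Harvest each set 30 minutes after the addition, with matched blanks. Similar specific counts support a shift in affinity, while roughly halved counts suggest lost sites.
- Keep the fourth for a repeat, or preincubate it overnight at 30 °C without tracer, then measure association. Another overshoot suggests that ligand drives the change, while a simple rise to about 2,700 points to warmth alone.

Meanwhile, fit your full time course with a rising and a falling exponential and a nonzero plateau. Your numbers put the half-time of the decline at a little under two hours. For group meeting, report koff with its labeling time, both observed rates, and the overnight Kd if available. Mark kon as not determined because association is biphasic, since early kinetics and a late Kd need not agree.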